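When you use a phospho-motif antibody to assign a phosphorylation site, the band can survive mutation of a site that really is phosphorylated. On SIK2 overexpressed in primary mouse hepatocytes, Akt-substrate and PKA-substrate antibodies each detect several sites. The glucagon-induced signal survives single alanine substitutions and disappears when three or four sites are mutated together. Mutating only the best consensus match and expecting a blank lane could therefore lead you to dismiss a real site.

The likely explanation is that the two antibodies recognize overlapping motifs. The Akt-substrate antibody probably accepts PKA-type sites lacking the arginine five residues upstream, so treat partial matches as candidates too.

The antibody's name does not identify the kinase either. On endogenous hepatocyte SIK2, the Akt-substrate signal rises with glucagon but not with insulin, even though insulin activates Akt. Identify the kinase separately, for example with inhibitors or knockouts, using known substrates as controls.

A motif antibody is still useful as a first test of whether a stimulus increases phosphorylation. A single substitution should also erase the band when only one recognized site is phosphorylated, or when you use a validated site-specific antibody.

For other proteins, other motif antibodies or endogenous expression levels, the need for combined mutations is not established, so check your own case. Blot wild type and your single mutant with and without stimulus. Keep expression near endogenous levels, because overexpression may let minor sites sustain the band. Divide each phospho-signal by total recovered protein, then compare the stimulated-minus-basal differences. If induction falls to background, that site is needed for the signal. If it persists, the site may still be phosphorylated, and you should look for additional ones.

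One way to find them is mass spectrometry of treated and untreated protein. Confirm candidates on endogenous protein, for example with site-specific antibodies validated against the corresponding alanine mutants. This matters because, in hepatocytes, glucagon increases Ser587 phosphorylation on overexpressed SIK2 but gives no consistent increase on the endogenous protein.

Whenever the band survives a single substitution, keep that site on your list and combine mutations at the responsive sites, blotting them beside wild type and the single mutants to find a set that removes the induced signal.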